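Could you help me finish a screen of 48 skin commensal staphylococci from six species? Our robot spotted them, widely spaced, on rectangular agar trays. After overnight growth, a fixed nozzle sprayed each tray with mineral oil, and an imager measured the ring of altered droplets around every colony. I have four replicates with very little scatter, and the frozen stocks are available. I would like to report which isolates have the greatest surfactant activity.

A ring forms when surfactant leaves a colony and crosses the agar, so its width reflects mobility as well as activity. Your species may make different phenol-soluble modulins, and poorly soluble ones appear to stay near the colony. A highly active isolate could therefore score low in every replicate, however precise the imager. How often this happens is unknown, so give all 48 a second test that requires no travel.

1. Grow three independent cultures of each on trays as before, and leave them unsprayed.
2. Scrape each colony into 500 µL of sterile water and vortex for 10 seconds. Match optical densities if growth differs.
3. Put 20 µL on flat Parafilm, photograph it after one minute, and measure its diameter. Treat water and 1% SDS likewise.
4. Calculate (sample − water) / (SDS − water) and plot it against ring width.

Report the drop ranking as activity recoverable from the colony and the ring ranking as reach. Where they disagree, retest the isolate and keep both values without averaging.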